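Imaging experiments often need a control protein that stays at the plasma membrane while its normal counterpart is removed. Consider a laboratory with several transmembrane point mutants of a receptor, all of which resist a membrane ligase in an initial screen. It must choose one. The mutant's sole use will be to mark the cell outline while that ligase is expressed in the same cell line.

Choose the most resistant mutant with normal surface expression, and confirm its behaviour with and without ligase under the imaging conditions. Resistant mutants mislead when they are taken to show that the native residues are required, since a substitution may simply obstruct a permissive helix. That claim would call for replacing the whole segment with a featureless one. Here the mutant only has to mark the cell outline, which it will do whether it has lost a contact or gained an obstruction. Ordinary retesting is enough.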